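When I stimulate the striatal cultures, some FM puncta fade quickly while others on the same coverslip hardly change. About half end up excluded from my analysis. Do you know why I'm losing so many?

Most likely, many of the stable puncta aren't recycling vesicle clusters. FM dyes also label endosomes, debris and glial membranes, which can look just like boutons. Striatal cultures can make this more obvious because they are mostly GABAergic and tend to mature poorly without cortical input. Losing some puncta is normal, but half is worth investigating.

The next possibility is that your stimulus misses some axons, especially if you load with high potassium and unload electrically. Potassium loads nearly every functional terminal, whereas field stimulation only unloads those whose axons reach threshold. Finally, some may be real boutons with low release probability, perhaps held down by GABA-B receptors. Excluding those would bias your results towards fast synapses.

The quickest test is to follow your usual train with two or three one-minute applications of 50 to 90 mM KCl, substituted for NaCl. Puncta that still don't fade are probably nonspecific. For those, keep dye exposure to about two minutes, then wash for ten minutes in low calcium saline, including a minute or two of 1 mM ADVASEP-7. Keep the light low and include CNQX and APV if there are glutamatergic neurons present, so they don't unload during the wash.

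If the puncta do fade in potassium, try 900 pulses of 1 ms at 10 Hz and raise the current until a calcium indicator shows no further recruitment. Keep the bath depth constant, since it changes the field strength. Failures along whole axons suggest a threshold problem. If the axons respond but destaining stays slow, try the GABA-B antagonist CGP 55845 at 1 to 2 µM.

For analysis, select puncta by their total loss after the final potassium application, so that slow boutons stay in, and report the excluded fraction for each condition. If the yield remains poor, check your puncta against live VGAT antibody uptake, and try cultures at DIV 14 to 21 or a cortical co-culture.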